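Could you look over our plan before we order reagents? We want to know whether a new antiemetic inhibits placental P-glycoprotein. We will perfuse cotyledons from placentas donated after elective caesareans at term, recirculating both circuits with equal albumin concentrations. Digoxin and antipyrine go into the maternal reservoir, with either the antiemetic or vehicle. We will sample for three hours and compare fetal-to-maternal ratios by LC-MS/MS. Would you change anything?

Go ahead with digoxin. It becomes a poor reporter in the mouse placenta, where P-gp lies between two syncytial layers and narrow, poorly permeable drugs seem to dodge it through the connecting gap junctions. That calls for a bulky substrate such as paclitaxel. Your donated tissue is human and has a single syncytial layer, so that detour is absent.

I would run the usual protocol.

1. Confirm that each cotyledon holds its fetal circuit volume, and use antipyrine transfer to check that the two circulations overlap.

2. Keep albumin, flow and pH matched between arms.

3. Add an arm with an established P-gp inhibitor. Term tissue has relatively little P-gp, so this tells you how large a response is available. Do not base your sample size on mouse effects.

4. Compare digoxin transfer over time, normalised to antipyrine, treating each placenta as one replicate.

If the antiemetic increases digoxin transfer while antipyrine transfer and leakage stay unchanged, you can read that in the ordinary way, as evidence consistent with P-gp inhibition.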